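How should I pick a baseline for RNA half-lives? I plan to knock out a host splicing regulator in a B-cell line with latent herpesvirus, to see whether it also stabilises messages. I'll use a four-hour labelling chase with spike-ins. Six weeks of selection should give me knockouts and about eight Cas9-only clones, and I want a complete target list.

Best answer: All eight candidates will have had a lengthy treatment of their own, and a blank that imitates the test condition takes away part of the effect. Artificial saliva, used to deliver product extracts, can itself raise an inflammatory signal in healthy-looking mouth cells and mask the product's action. Likewise, a healthy-looking clone with little regulator might already degrade some messages as quickly as your knockout, dropping them from your list.

Cas9-only clones can fall well below parental expression while the band and essential function persist. Nobody knows why or how often, as the evidence covers one line. Run all eight against a dilution series of parental lysate, normalise for loading, and choose clones near the parental amount. Then put parental cells through the chase too.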